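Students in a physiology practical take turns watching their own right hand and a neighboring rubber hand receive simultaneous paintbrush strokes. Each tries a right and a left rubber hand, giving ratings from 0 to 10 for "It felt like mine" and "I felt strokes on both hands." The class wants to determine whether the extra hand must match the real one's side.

Averaging the two answers could wrongly suggest that side is irrelevant. With the real hand visible, switching sides lowers ownership by some amount d, while double touch may barely move. The average then falls by about (d + 0)/2. The signal halves, but the noise generally shrinks less, because touch ratings fluctuate too.

Hence, take each student's right-minus-left ownership difference alone, and divide the mean by its standard error to obtain the paired t statistic. The zero for touch is only tentatively established, so estimate that difference separately.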